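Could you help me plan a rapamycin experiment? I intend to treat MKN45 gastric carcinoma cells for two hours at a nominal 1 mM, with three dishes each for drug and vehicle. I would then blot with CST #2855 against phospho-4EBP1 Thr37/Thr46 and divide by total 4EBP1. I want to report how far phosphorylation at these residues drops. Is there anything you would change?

I would change the readout. Under those conditions, singly phosphorylated Thr37/Thr46 peptide roughly triples while the doubly phosphorylated peptide drops to about a quarter. Your antibody binds both. Their summed band might stay flat or still fall, but it cannot give you either change.

Measure them separately:

1. Grow light and heavy (Lys+8/Arg+10) cultures for six passages. Give light cells vehicle and heavy cells rapamycin.
2. Lyse in 9 M urea with phosphatase inhibitors and combine equal amounts of protein.
3. Reduce, alkylate, dilute 1:4, digest overnight with trypsin and purify on C18.
4. Capture the peptides on NHS beads coupled to #2855, using separate beads for total 4EBP1.
5. Wash, elute with CHCA matrix and collect linear-mode MALDI spectra.

The forms lie about 80 Da apart, so each has its own heavy/light ratio, although the single form could carry its phosphate on either threonine.

Use your blots for 4EBP1 pSer65/pThr70, RPS6 pSer235/pSer236 and their totals. Judge drug action from that panel, and report two Thr37/Thr46 fold changes, one for each form.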